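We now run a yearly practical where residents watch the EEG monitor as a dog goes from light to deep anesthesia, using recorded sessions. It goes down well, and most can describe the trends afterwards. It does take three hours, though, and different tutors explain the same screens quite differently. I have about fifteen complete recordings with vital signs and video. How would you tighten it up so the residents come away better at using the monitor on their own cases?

I'd rebuild it around short clips where residents must commit to a decision before hearing the explanation. Describing a trend is easier than judging one screen mid-case, and that second skill is the one they need.

Aim for about ninety minutes. Start with ten minutes on one sped-up recording from light to deep, then spend fifteen placing electrodes and checking impedance. Give forty-five to eight clips in shuffled order, worked in pairs. For each, ask whether the signal is trustworthy, what the raw trace shows, whether it fits the patient, and what they'd do next. Reveal the index and the outcome only afterwards.

Favor moments when the number misleads, such as muscle activity raising it, burst suppression mistaken for a bad lead, or a change after ketamine. Include a couple where the right action is to do nothing. If your recordings lack these, collect them from clinical cases.

For consistency, have tutors score the clips independently, then agree on a one-page key. Where they still disagree, teach the clip as ambiguous or drop it.

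Use the last twenty minutes for an individual test and debrief, drawing on five recordings you've held back. Then send residents off with the four questions on a card, and review two of their own cases within a month to see whether it carried over.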